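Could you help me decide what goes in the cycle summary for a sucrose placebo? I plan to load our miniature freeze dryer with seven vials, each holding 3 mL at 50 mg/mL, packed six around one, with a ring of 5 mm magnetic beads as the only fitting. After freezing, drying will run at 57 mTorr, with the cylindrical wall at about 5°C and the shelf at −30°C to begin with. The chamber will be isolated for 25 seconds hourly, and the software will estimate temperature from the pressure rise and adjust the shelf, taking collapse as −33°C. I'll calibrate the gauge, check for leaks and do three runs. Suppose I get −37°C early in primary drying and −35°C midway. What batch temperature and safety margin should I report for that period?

My first thought is the wall, which is about 40°C warmer than the ice and barely screened by 5 mm beads. Could the pressure rise reflect a cold centre vial while the others approach collapse? They would need to be 2°C above the midway reading.

Radiation could rival the shelf heat, but sublimation buffers its effect. Warming from −35°C to −33°C raises ice vapour pressure from about 168 to 208 mTorr, increasing sublimation cooling by over a third while shelf input falls. I'd roughly estimate an edge-to-centre difference of 1–2°C. However, the six equivalent outer vials supply most of the vapour, so even a cold-leaning estimate should sit within about a degree of them.

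I also wonder about dried sucrose reabsorbing vapour and lowering the reading. At 5% solids, that mainly matters later in primary drying, so I wouldn't correct these values.

I'd report a pressure-derived batch temperature of −37°C early and −35°C midway, giving margins of 4°C and 2°C below the assumed −33°C collapse temperature. The smallest observed margin for that period is therefore about 2°C, with roughly 1°C uncertainty. I'd record the 5°C wall setting alongside it.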